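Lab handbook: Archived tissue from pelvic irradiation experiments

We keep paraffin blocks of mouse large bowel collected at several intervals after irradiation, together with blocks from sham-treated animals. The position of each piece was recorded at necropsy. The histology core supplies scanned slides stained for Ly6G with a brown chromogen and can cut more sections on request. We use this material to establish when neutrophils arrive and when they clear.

1. Order new sections stained for neutrophil elastase, E-cadherin and DAPI. Normal distal colonocytes express Ly6G strongly, so on the brown slides epithelial loss and regrowth could pass for neutrophils leaving and arriving.
2. Try the panel on sham proximal, sham distal and inflamed blocks, with Ly6G on adjacent sections. Expect little or no proximal epithelial Ly6G. The staining evidence comes from frozen tissue, so our clone and paraffin processing need checking.
3. Match blocks by distance from the anus, because epithelial expression changes along the bowel.
4. Mark E-cadherin-positive cells first, then count elastase-positive cells among the rest. This step matters most, as it keeps colonocytes out of the total. Verify lobed or ring-shaped nuclei in some.
5. Read crypt abscesses and intraepithelial neutrophils by eye, because adjacent signals overlap.
6. Report each animal's neutrophils per millimetre of muscularis mucosae, because swelling distorts area.
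7. Review the sham distal slides, since this workflow lacks formal validation. Counts should approach zero, and unbroken lines of positives suggest that epithelium has slipped through.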